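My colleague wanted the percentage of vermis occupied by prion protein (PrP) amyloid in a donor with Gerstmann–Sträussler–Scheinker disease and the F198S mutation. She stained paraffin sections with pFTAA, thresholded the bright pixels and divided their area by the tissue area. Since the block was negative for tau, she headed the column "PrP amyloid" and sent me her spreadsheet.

I advised remeasuring. Although pFTAA labels A117V plaques, it can leave F198S cerebellar cores dark while lighting their rims, which probably contain amyloid-β (Aβ). Excluding tau therefore does not make her signal PrP. She should stain adjacent sections with thioflavin S, a mid-region PrP antibody and an Aβ antibody, outline the thioflavin-positive, PrP-positive cores, and exclude Aβ rims. Her load is then 100 × core area / sampled tissue area. The rim's identity is inferred from matching staining patterns, so she should test it by double labelling.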